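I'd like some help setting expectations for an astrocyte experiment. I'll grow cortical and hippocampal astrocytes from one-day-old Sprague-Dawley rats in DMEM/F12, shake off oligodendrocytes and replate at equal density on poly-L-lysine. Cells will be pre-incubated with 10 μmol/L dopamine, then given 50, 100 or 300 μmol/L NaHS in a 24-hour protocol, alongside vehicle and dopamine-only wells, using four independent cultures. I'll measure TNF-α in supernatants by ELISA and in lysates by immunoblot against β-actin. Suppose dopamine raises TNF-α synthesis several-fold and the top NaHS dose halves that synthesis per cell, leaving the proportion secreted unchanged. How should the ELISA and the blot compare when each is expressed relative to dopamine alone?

TNF-α is made as a 26 kDa membrane precursor and shed as a 17 kDa soluble protein. The lysate holds what is still in transit at harvest, while the medium accumulates what was released, less any uptake or degradation. With the secreted proportion unchanged, halving synthesis halves both pools, provided turnover is similar.

The ELISA reports output per well, whereas the actin-normalised blot approximates content per cell, so cell death could separate them. A 30% cell loss early in treatment would give about 0.35 by ELISA against 0.5 by blot. Such a loss is unlikely here. Astrocytes are glycolytic and fairly tolerant of brief sulfide exposure, and H₂S escapes or oxidises in culture wells within minutes to a few hours. That loss also leaves little sulfide to interfere with the ELISA antibodies. An LDH or cell-count check would confirm survival.

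Timing could also matter, since TNF-α secreted during dopamine pre-incubation remains in unchanged medium. It would need to be a substantial share of the total, however. Even a tenth made before NaHS addition would move the ELISA only from 0.50 to 0.55, so a short pre-incubation has little effect.

Both readouts should therefore fall to about half of dopamine alone at 300 μmol/L NaHS, in either cortical or hippocampal cultures, while probably remaining above vehicle. The blot will be fainter and less precise because little TNF-α stays in the cells, so the 26 kDa band should be quantified within its linear range.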